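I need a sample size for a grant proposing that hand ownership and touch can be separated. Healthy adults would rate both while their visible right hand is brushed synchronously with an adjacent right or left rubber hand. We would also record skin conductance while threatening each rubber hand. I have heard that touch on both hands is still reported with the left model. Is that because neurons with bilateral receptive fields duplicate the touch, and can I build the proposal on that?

Build it on the rating pattern, which is known: the left rubber hand lowers ownership while dual-touch ratings stay high. The reason is unsettled. Bilateral neurons might duplicate the touch, or people might agree just because they see two hands being brushed. Your design will not distinguish these explanations.

Score the ratings separately, since their average dilutes the effect of side, and make a paired test of ownership primary. To show a dissociation, calculate each person's right-minus-left difference for both ratings, subtract the touch difference from the ownership difference, and test the result against zero. If you want to call touch unchanged, add an equivalence test with bounds set in advance.

For ownership ratings, a rough planning effect of dz = 0.6 requires about 25 people for 80% power. Skin conductance offers an independent check on ownership, but the evidence that side affects it is marginal, so assume only about 0.4. As that is the subtler of these two effects, request funding for roughly 50 participants.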